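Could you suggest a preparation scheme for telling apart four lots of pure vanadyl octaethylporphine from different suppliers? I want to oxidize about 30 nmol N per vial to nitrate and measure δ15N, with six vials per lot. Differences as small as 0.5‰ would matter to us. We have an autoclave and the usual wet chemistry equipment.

You can probably skip the six hours of UV that normally precede oxidation. Your compound gives almost complete conversion to nitrate with 0.05 M K2S2O8 in 0.5 M NaOH alone. Irradiation solvent brings roughly 0.13 nmol N per mL, an unwelcome extra blank when you are chasing small differences.

Settle it with your own powders first. Divide a solution of each lot into replicate 30 nmol N portions, and irradiate half for 6 h in dichloromethane. Give each treatment its own start-to-finish blanks. Dry everything under high-purity N2, add reagent made from 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL, and autoclave the vials together. Begin with 55 min at 120°C, a setting adopted from bulk particle digestion.

After blank correction, compare both nitrate yield and δ15N between treatments, using an isotope tolerance well below your 0.5‰ target. If skipping the lamp loses nitrate or moves δ15N, irradiate all four lots. If both measures match, run the supplier comparison without UV.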